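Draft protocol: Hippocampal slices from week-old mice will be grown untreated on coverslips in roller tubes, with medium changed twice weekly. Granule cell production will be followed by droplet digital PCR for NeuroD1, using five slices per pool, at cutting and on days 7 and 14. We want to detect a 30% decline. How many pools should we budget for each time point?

Comments: A power calculation assumes that the measurement moves when the process does. Here that rests on a gene's stage specificity in the animal, carried over to homogenised cultures. If expression is regulated differently outside the body, total copies may hold steady as output collapses, and no sample size will help. You would report stable neurogenesis with tight error bars.

In interface cultures, bulk NeuroD1 can stay near baseline for two weeks despite a fall of about 90% in granule cell production. Maturing cells may retain it, but this is unproven. Roller tubes could share the problem, so settle the readout before the budget.

1. Pilot DCX and Hes5, adding a day 3 harvest. In untreated interface slices, they roughly halve by then and later reach 20–30%.
2. Give sister slices BrdU for 48 hours from day 0 or day 7, and count BrdU/Prox1 cells 14 days later.
3. Discard any target that stays flat while the counts drop.
4. Calculate pool numbers from a surviving target's variance, allowing for transcripts to change less than production does.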